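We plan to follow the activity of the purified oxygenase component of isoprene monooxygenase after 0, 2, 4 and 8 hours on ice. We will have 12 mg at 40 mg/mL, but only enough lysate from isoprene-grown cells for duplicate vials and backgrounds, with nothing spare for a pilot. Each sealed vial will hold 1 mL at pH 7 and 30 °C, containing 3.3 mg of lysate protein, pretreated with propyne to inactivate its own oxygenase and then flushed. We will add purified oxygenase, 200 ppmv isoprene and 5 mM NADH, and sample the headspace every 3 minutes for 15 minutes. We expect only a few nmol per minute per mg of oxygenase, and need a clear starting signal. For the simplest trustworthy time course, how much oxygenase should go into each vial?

My first thought is to use nearly everything. Four times in duplicate make eight vials, so the ceiling is 12/8 = 1.5 mg each. But I need the measured rate to fall when the oxygenase loses activity, and too much enzyme could hide that.

The lysate must supply the reductase, ferredoxin and coupling protein. If I assume its own oxygenase was 5 to 10% of its protein, those partners originally served 3.3 × 0.05 to 3.3 × 0.10, or about 0.17 to 0.33 mg. Adding 1.5 mg risks making the partners limiting, so that a decaying preparation looks stable. My assumption could be severalfold out, so I cannot locate saturation, but I have reason to use the smallest readable amount.

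What is readable depends on the isoprene pool. Gas at 30 °C holds about 40 µmol/mL, so 200 ppmv supplies 40,000 × 0.0002 = 8 nmol per mL of headspace. The vial size isn't stated. A 30 mL vial would hold 29 × 8 = 232 nmol, whereas a 5 mL vial would hold 4 × 8 = 32 nmol.

Taking “a few” as 3 nmol per minute per mg, 0.3 mg consumes up to 0.3 × 3 × 15 = 13.5 nmol. That is 13.5/232, or 6%, in the large vial, which injection scatter could obscure, but 13.5/32, or 42%, in the small one. A threefold lower rate still gives 42/3 = 14%, while a threefold higher rate would force me to rely on the earliest samples. Shrinking the headspace therefore buys signal without further burdening the partners.

Could something else limit the measurement? NADH, at 5 mM in 1 mL, provides 5,000 nmol, far more than the isoprene requires. The backgrounds cover residual lysate activity and sampling losses. Slow transfer from gas to liquid could cap the rate, which again favours less enzyme.

I would use 0.3 mg per vial, which is 0.3/40 mL or 7.5 µL of stock, in vials of about 5 mL. Shake them vigorously, and keep headspace samples to about 50 µL. I expect a clear initial slope that tracks activity, though without a pilot I am surer of the signal than of strict proportionality.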